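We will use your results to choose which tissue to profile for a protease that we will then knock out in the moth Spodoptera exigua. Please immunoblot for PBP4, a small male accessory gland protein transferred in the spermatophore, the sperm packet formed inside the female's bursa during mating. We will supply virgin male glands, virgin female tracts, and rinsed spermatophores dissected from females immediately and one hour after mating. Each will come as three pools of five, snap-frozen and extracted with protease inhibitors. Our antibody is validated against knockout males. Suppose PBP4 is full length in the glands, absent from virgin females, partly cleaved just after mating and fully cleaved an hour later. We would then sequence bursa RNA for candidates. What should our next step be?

Full-length PBP4 in the glands and cleaved PBP4 in the spermatophore would tell you when and where processing happens. Choosing a tissue also requires knowing who made the enzyme, so the question is what else could give those bands.

A cross-reacting female protein is unlikely, given your knockout validation and blank virgin female tracts. Cleavage during extraction is also a poor explanation. Your samples are snap-frozen and extracted with inhibitors, and identically handled spermatophores would show more cleavage after an extra hour in the female. With three pools agreeing, I would accept the processing as real.

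A male protease, however, would give exactly the same pattern. The spermatophore is assembled from secretions of several regions of the male tract, including the ejaculatory duct as well as the accessory glands. PBP4 could stay intact in storage because its protease is kept in another region, or is held inactive until ejaculation. Once the secretions mix, cleavage would begin during mating and finish over the next hour, with the bursa merely housing the reaction. Silkmoths use just such a male duct protease, initiatorin, inside the spermatophore. Rinsing cannot remove an enzyme packaged within, and the virgin female blot says nothing about protease activity. Partial cleavage immediately after mating fits a male source comfortably, although it does not exclude a female one. Bursa RNA would almost certainly offer plausible proteases either way, so you risk spending generations knocking out the wrong genes.

I am confident that these blots alone cannot choose your tissue, and I lean towards a male source, so hold the bursa sequencing. Your next step should be one mixing experiment without inhibitors. Incubate accessory gland extract alone, with each other male tract region, with all male regions together, and with virgin bursa extract, and we will blot samples at zero and sixty minutes. Profile whichever tissue produces fragments matching those seen after mating. If male material alone does so, start your search there.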